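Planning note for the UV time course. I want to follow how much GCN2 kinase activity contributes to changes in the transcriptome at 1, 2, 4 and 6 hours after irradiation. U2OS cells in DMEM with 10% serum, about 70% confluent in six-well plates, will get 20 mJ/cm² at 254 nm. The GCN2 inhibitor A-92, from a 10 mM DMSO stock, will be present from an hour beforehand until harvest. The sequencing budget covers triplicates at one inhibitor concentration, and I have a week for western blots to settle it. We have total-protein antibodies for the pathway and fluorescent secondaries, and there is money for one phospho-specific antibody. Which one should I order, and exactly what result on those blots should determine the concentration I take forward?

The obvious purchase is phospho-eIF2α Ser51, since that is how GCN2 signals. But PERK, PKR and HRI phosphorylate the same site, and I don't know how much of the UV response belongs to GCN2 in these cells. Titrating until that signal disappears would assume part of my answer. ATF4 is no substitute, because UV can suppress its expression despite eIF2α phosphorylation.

Suppose I bought the autophosphorylation antibody, against GCN2 Thr899, and the band survived treatment. Could I conclude that the drug had failed? The band would show that GCN2 had acquired a phosphate, but not how quickly it was still phosphorylating anything else, and that output is what matters for my transcriptome.

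This makes a mismatch conceivable without showing that there is one. Its existence is an empirical matter that I could not have predicted. A-92 can shut down UV-induced eIF2α phosphorylation while leaving Thr899 largely intact, and a dose only about fourfold higher can itself raise phospho-eIF2α. Experience across laboratories is mixed, so I need to verify that a clean window exists here.

I will order phospho-eIF2α Ser51 and compare matched vehicle with 1.25, 2.5, 5, 10 and 20 µM, in irradiated and unirradiated cells, normalizing to total eIF2α. To avoid presupposing how much of the signal belongs to GCN2, I will include an irradiated GCN2 knockdown. After screening at two hours, I will confirm the candidate across all four harvests. The concentration I take forward is the lowest that suppresses the UV-induced rise at least as far as the knockdown does, without raising phospho-eIF2α when given alone.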